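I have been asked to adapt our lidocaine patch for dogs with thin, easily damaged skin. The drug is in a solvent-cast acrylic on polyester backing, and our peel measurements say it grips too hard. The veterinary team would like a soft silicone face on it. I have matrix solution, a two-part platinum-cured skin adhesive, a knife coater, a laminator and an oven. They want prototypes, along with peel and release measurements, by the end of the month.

My first thought is to cure the silicone on a liner and laminate it, sparing the drug some heat and keeping inhibitors away from the catalyst. But a gel that lets go of skin can also let go of acrylic, and I could leave it behind on the dog. I will cure it on the matrix, where the liquid can probably wet and anchor before setting.

That makes drying my first job. I need a uniform matrix with under 1% residual solvent, or the silicone may not cure fully. I will start at 80 °C for one hour, measure what remains, and tape the cooled sheet, matrix upward, to a flat paper carrier.

Next I will mix the silicone 1:1, degas it and spread it with a knife wider than the matrix, all within its pot life of about 30 minutes at 25 °C. I will aim for 15–20 mg/cm². Thin coats are more vulnerable to incomplete cure and separation, so I regard 10 mg/cm² as borderline.

I will cure at 80 °C for 20 minutes, keeping 100 °C for 10 minutes as an alternative. To set the knife gap, I will punch equal discs, subtract uncoated mass from coated mass and divide by area. Once the silicone has cured, I can roll on a low-density polyethylene liner and cut.

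These settings come from pirfenidone and one adhesive pair, and the evidence against lamination is only qualitative. Lidocaine is also an amine and might inhibit platinum, so I need a small trial alongside a drug-free matrix. I will press samples onto a test surface and peel them. Smearing or transfer will send me back to drying, thickness and cure.

Finally, I will assay content and release before considering a thinner coat. Use on wounds would also need validated sterilization and safety testing.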